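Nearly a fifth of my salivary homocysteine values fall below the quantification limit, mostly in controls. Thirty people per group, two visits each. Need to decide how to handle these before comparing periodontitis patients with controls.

I'll keep the low values as left-censored observations and fit a mixed-effects Tobit model to log homocysteine, with group and visit as fixed effects and a random intercept per person. Dropping them would raise the control mean and probably shrink the difference, while substituting half the limit for about 24 of 120 results could distort both the estimate and its uncertainty.

In R, I can use brms with left censoring, entering each affected result at its log quantification limit with a censoring flag. Stata's metobit also works. I'll prespecify adjustment for age, sex and smoking, check the fit, and report the geometric mean ratio with its 95% interval, plus the percentage censored by group and visit.

First I should retrieve the original results, distinguish detected but unquantifiable peaks from absent ones, and correct each limit for dilution. I also need to check that controls weren't concentrated in a less sensitive batch, and whether saliva flow or blood contamination differed between groups.

As a sensitivity check, or a fallback if the model fits poorly, I'll run a Mann-Whitney test at each visit, tying everything below the highest quantification limit at the lowest rank. That respects my having 60 independent people. I'll write this plan down before running the comparison.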